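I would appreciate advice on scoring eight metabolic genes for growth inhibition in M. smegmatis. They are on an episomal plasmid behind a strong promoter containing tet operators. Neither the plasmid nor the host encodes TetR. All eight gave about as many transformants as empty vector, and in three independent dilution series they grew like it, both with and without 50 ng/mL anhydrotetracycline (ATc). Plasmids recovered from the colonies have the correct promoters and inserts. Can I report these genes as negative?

Yes, report all eight as non-inhibitory at the expression achieved, using your ordinary comparison with empty vector.

Negative results from Tet-controlled promoters become doubtful when the cells contain TetR. ATc may then relieve repression only partly, leaving a protein below the amount needed to inhibit growth, and the constructs need testing in a host without the repressor. Your cells have no TetR to begin with. Nothing is there for ATc to release, so neither a higher dose nor another host is called for.

You can finish with the data you have.

1. Compare each construct with empty vector on the same medium and at the same incubation time. Record the last dilution showing growth and the size of isolated colonies, since slow growth can appear as small colonies without any fall in number.
2. Show that the three independent series agree. Describe the ATc plates simply as a second growth condition, because expression in this strain is constitutive.
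3. Tabulate your existing transformation counts as colonies per microgram relative to empty vector. Values near one show that the colonies you picked were typical transformants, as opposed to rare survivors of an inhibitory plasmid.
4. State that the recovered promoters and inserts were intact, which excludes inactivating mutations in those regions.
5. Give the promoter, vector and host genotype in your methods so that readers can tell what expression conditions were tested.

Keep the conclusion tied to those conditions. A protein can be poorly translated or rapidly degraded even when its promoter is fully active. If a later argument depends heavily on one of these negatives, compare a tagged version with a known inhibitory protein by Western blot, as transcript alone would not settle its abundance. For the claim you want to make now, your results are sufficient.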